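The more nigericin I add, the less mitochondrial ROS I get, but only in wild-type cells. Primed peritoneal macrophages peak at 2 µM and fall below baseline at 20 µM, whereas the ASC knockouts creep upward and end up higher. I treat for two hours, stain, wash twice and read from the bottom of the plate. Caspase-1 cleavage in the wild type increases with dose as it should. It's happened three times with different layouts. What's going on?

Your wild-type cells are almost certainly dying by pyroptosis and washing off. More nigericin gives more active caspase-1 and fewer cells to read, hence the signal below baseline. ASC knockouts cannot assemble the inflammasome, so they stay attached. Any permeabilised wild-type cells that remain also lose mitochondrial potential and take up the dye poorly.

1. Repeat 0, 2 and 20 µM in both genotypes with and without 5 mM glycine, from an hour before nigericin through staining, washing and reading. It suppresses rupture while leaving gasdermin D pores active, so it can reveal ROS hidden by lysis.

2. Protection may be incomplete, so check that glycine brings wild-type LDH release down to about the knockout level, and count Hoechst-stained nuclei before and after washing. High LDH with falling counts means cell loss, while high LDH with steady counts means dead cells are still attached. If both match the knockouts but ROS stays low, check for depolarisation with TMRM. Image some wells for misleading nuclear ROS dye staining.

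3. If LDH stays unequal, lower the dose or measure earlier, since two hours is very late for nigericin. Load the dye and wash before treatment, then read every five minutes for an hour in phenol red-free medium without further washes.

4. Include wild-type wells pretreated for 30 minutes with 20 to 50 µM VX-765. This should lessen the drop, although it may also reduce ROS generated downstream of caspase-1.

If lysis still comes too quickly, read before a dead-cell dye enters parallel wells (often 15 to 30 minutes), or use imaging or flow cytometry gated on intact cells. These miss ROS produced after pores open. Normalising the two-hour data to cell number would only describe the cells left behind.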